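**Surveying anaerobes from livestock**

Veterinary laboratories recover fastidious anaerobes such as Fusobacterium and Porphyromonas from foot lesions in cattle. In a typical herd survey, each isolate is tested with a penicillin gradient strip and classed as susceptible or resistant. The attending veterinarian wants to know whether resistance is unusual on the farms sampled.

Most people would first calculate the percentage classed as resistant. Treat that figure as a probable underestimate, because strips can read penicillin inhibitory concentrations too low in fastidious anaerobes. Around half of the resistance may escape detection, although the evidence is limited and cattle isolates may behave differently.

Before describing resistance as unusual, retest the susceptible isolates, or a random selection of them, by reference agar dilution at the same breakpoint. Scale any newly found resistance to the whole susceptible group and add it to the confirmed resistant count. Rechecking resistant isolates alone finds no misses.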